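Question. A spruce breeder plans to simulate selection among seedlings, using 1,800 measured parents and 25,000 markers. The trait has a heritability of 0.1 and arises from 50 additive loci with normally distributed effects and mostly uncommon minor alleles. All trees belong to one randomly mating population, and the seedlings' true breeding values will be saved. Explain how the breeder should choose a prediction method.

Model answer. Hidden population structure is the usual concern, but a single randomly mating population has no subpopulations to confound the predictions.

More important is that a small minority of the measured variables carry most of the information. A procedure that restrains every variable equally takes almost no benefit from this imbalance. One that searches for the best variables can.

Each locus contributes 2p(1−p)a², where p is its allele frequency and a its effect, so these 50 will be very unequal, with a few dominating. GBLUP applies equal restraint to all markers, whereas a random forest can split repeatedly near the dominant loci. This probably gives forests an edge, and a breeder who excluded them as too hungry for data might select poorer seedlings.

In simulated livestock, a tuned forest can surpass GBLUP on an additive trait with about 50 QTL. A reference of 1,000–2,000 and a heritability of 0.1 favour that outcome, which could not be deduced from sparsity alone. Spruce has different linkage disequilibrium, so the advantage is only a suspicion here. The breeder should tune on one replicate, fit both methods to 20 others, and calculate paired differences in correlation with the seedlings' true values, with standard errors. Repeating this at 100 and 5,000 loci should show whether the forest deteriorates while GBLUP holds steady, and so over what range to prefer each.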